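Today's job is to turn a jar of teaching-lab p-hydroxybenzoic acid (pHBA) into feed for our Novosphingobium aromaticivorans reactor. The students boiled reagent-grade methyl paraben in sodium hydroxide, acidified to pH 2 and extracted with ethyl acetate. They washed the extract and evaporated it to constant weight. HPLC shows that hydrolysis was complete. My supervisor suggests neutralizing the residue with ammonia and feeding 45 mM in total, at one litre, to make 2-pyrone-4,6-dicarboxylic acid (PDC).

What else in this jar could consume ammonia? If the starting material had been alkaline wood liquor, I would expect plenty. Extraction at pH 2 collects assorted acids from biomass, and neutralizing them all can leave about four times as much ammonium as pHBA. In that case I would extract at pH 5.5 and transfer the product into plain water.

But this began as one pure ester. Hydrolysis gives pHBA and methanol, and washing and drying have dealt with the methanol, salt and mineral acid. There was never a mixture of biomass acids to carry over. My supervisor's plan is right, and I'll follow it.

First I'll weigh 6.22 g, or 45 mmol, and slurry it in water. I'll bring it to pH 7 with ammonium hydroxide, which should take about one equivalent, then dilute to 450 mL and pass it through a sterile filter. The culture will start at 550 mL, with nutrients for the full litre, including 50 mmol of glucose.

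Next comes the ammonium budget. Neutralization accounts for 45 mM. A provisional 0.6 per pHBA for pH control adds 27 mM, making 72 mM before the medium's own nitrogen. That factor is only a rough guide, so I'll track the base bottle's weight. I want the overall sum under about 100 mM, where conversion begins to decline.

Then I'll deliver the stock as five 90 mL doses, waiting for each to be mostly consumed so that pHBA stays below 20 mM. Clean substrate still needs gradual feeding.

Finally, I'll assay PDC, pHBA and protocatechuate throughout. I am looking for nearly mole-for-mole product, and I'll delay the next dose if either of the other two accumulates. The jar can be used as it stands.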